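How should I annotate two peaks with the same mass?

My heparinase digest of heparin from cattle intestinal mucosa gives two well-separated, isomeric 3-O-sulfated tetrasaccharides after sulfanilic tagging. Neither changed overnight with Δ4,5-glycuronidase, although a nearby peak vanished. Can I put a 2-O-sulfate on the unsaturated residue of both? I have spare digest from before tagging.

The cattle intestinal source stands out. That heparin is poor in 6-O-sulfate, which glycuronidase prefers on the adjacent glucosamine. This probably explains part of its frequent failure on 3-O-sulfated tetrasaccharides that have no terminal 2-O-sulfate. Both your isomers remain undetermined, whatever the nearby peak did.

Treat fresh tagged digest with Δ4,5 2-O-sulfatase by itself. Use 100 µL diluted fivefold in 5 mM sodium phosphate, pH 7.0, with 20 milliunits for 24 hours at room temperature. Compare it by LC-MS with an untreated sample, ideally including a positive control. A 2-O-sulfated isomer will lose area to a differently retained product weighing 79.96 Da less. Both isomers would give the same product mass, so match the losses to the gains, including gains in peaks already present. An unaffected isomer probably has a free hydroxyl.

Then use your spare digest to look for the roughly 2 nm blue shift that terminal 2-O-sulfation causes near 232 nm, running known examples of both types identically. If the two answers conflict, keep the annotation provisional.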